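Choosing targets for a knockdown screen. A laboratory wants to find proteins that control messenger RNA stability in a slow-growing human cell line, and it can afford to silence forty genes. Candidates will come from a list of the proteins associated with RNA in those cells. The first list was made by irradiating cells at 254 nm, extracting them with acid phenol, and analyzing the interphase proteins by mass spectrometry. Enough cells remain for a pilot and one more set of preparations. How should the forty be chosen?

Rebuild the list with mild formaldehyde before choosing. UV probably links only a small fraction of bound protein, so scarce regulators can go undetected and never enter the screen. Formaldehyde recovers much more.

Fix cells with 0.1% formaldehyde in PBS for 10 minutes at room temperature, and quench with 125 mM glycine for 5 minutes. Perform three TRIzol and chloroform separations, keeping the interphase. Precipitate it with methanol, dissolve it in buffered 1% SDS, and heat at 95 °C for 20 minutes. Cool, digest overnight with RNase A/T1, separate again, and precipitate protein from the organic phase.

The supporting evidence is limited to a few markers in HEK293T cells, so first blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations. Recovery of hnRNP C and SRSF1 should require RNase, and histone H3 and actin should be absent.

Remove glycoproteins from the final list, since they reach the interphase without RNA, and choose the forty from the remaining enriched proteins. Formaldehyde also captures indirect partners, so test the screen's hits with UV before calling them direct binders.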